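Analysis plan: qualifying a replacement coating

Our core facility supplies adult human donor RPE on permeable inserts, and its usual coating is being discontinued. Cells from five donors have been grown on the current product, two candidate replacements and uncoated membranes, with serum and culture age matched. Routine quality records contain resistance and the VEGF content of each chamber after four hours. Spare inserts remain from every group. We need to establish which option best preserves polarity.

Qualify the replacement by its basolateral:apical BEST1 staining index, and keep the VEGF records as secondary evidence. A four-hour sample can show level or apically weighted VEGF even when a coated culture is well polarized. Relying on the routine records could therefore fail both candidates and wrongly recommend going without a coating.

Prepare frozen cross-sections from fixed spare inserts and stain BEST1 and nuclei. Confocal side views are acceptable only after confirming that both cell surfaces can be resolved through the pigment. Calculate B as total basolateral fluorescence divided by its signal area, and A as the apical equivalent. The index is B/A, with values over one showing the expected orientation.

Rank the options by their five-donor means, displaying the current product as the reference. Record a tie when donor variation exceeds the separation, and settle it on resistance, morphology and the proportion of successful cultures. Confirm that the chosen option gives unbroken ZO-1 borders, actin rings and few mesenchymal cells.

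Evidence for this approach in human RPE is limited. Verify basolateral staining on the current product first, and check that the ranking holds from donor to donor.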